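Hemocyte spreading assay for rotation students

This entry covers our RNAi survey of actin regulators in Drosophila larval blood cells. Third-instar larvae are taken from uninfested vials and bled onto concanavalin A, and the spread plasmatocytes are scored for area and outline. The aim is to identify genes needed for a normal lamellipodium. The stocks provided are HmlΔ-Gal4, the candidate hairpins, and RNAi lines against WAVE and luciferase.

1. Confirm which cell is being scored, because that decides the stocks. Wasp-induced lamellocytes switch HmlΔ-Gal4 off and look normal after WAVE or Arp2/3 knockdown. Work on them calls for Tep4-Gal4, a progenitor driver that is stronger in lamellocytes than atilla-Gal4, with frl, Rac2 or Cdc42 controls. This assay scores plasmatocytes from uninfested animals, so the usual stocks are correct.
2. Cross HmlΔ-Gal4 to at least two hairpins per gene. It is active in plasmatocytes, which Tep4-Gal4 would spare, and agreement between hairpins makes off-target effects less likely.
3. Include WAVE and luciferase RNAi in each batch. WAVE loss visibly deforms plasmatocytes, making it a sound positive control, while luciferase defines normal shape.
4. Spread the cells for one hour, fix them and apply phalloidin. Equal spreading times keep areas comparable between genotypes.
5. Calculate area and circularity as 4π × area / perimeter². A spiky edge lengthens the perimeter and lowers the score.
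6. Check apparent negatives with an antibody when one is available, because an ineffective hairpin also yields normal cells.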